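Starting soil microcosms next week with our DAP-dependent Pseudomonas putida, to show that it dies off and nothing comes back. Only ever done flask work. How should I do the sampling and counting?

I'd sample destructively, with separate tubes for each time point, and count survivors and escapes on different plates. Use 5 to 10 g of sieved soil per tube at about 60% water-holding capacity, with washed cells at roughly 10 million per gram and at least three replicates. Include uninoculated soil and the DAP-independent parent, to show that the soil itself permits survival.

- Sample immediately to measure recovery, then on days 1, 3, 7, 14, 28 and 56.
- Shake the soil in nine volumes of saline or 0.1% sodium pyrophosphate for 20 to 30 minutes, then make tenfold dilutions.
- Plate with DAP for total survivors and without it for escapes. Use your strain's selective marker, plus cycloheximide against fungi, because Pseudomonas agar alone also grows the natives.
- Ordinary agar may miss escapes whose weak walls burst. This is uncertain in P. putida, so run both counts on osmoprotective agar too (37.5 g/L brain-heart infusion, 10 g/L agar, 100 g/L sucrose and 5 mM magnesium sulfate, with the same selection). Base your claim on the higher confirmed count.
- Count after two days at 30°C and again at five, continuing if numbers are still rising. Restreak apparent escapes on the medium that yielded them and confirm them by strain-specific PCR.

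Report CFU per gram of dry soil, giving zeros as below detection. Plating 100 µl of the initial suspension detects only about 100 CFU per gram, so at late time points also enrich whole samples in selective broth with DAP. To test for regrowth, add nutrients to spare tubes and resample a week later.

Try a spiked soil sample this week. If native growth swamps your plates, add a sterilised soil series, noting that it lacks competitors.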